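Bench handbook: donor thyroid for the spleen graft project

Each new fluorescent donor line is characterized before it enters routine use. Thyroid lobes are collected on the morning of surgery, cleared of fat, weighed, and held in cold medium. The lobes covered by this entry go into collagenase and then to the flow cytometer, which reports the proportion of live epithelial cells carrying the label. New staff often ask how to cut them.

Fine mincing is hazardous when thyroid pieces must survive in the spleen. There, perfusion resumes in about two days, tiny fragments can disappear, and 0.7 mm pieces through a 20G needle are preferred. Labs disagree on how reliably this holds, so check it in a pilot when grafting. These lobes are destined for dissociation, however, and their follicles need not stay whole. Mince them in the normal way.

1. Cut the tissue finely with sharp scissors, because more exposed surface gives the enzyme better access.
2. Keep it wet throughout, because small pieces dry quickly and lose viable cells.
3. Digest under the lab's standard dissociation conditions, pipetting gently at intervals to separate the cells.
4. Wash in cold buffer once the tissue has dispersed, since prolonged digestion can damage cells and surface markers.
5. Strain the suspension, because clumps block the instrument.
6. Add a viability dye and an epithelial marker, and gate on live single cells so that debris and doublets do not distort the labeled proportion.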